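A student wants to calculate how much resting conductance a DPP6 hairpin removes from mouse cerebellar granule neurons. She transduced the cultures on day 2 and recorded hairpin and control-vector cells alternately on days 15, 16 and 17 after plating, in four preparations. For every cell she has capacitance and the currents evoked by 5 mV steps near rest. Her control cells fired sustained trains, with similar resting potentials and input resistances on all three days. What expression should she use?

A knockdown can remove only the conductance that depends on its target at the time of recording. At culture age t, write the control conductance as B(t) + D(t), where D depends on DPP6 and B does not. A hairpin that removes a fraction f of D leaves B(t) + (1 − f)D(t). Subtraction gives

ΔG(t) = f × D(t).

Same-day controls thus cancel B, but the answer still depends on age. At days 8–10 these neurons are electrically unsettled and ΔG appears to be much smaller, although the evidence is qualitative and does not separate maturation from hairpin exposure time. Such data would call for new recordings at days 14–18.

Her recordings come from days 15–17, and her controls fire repetitively with steady resting properties. The ordinary subtraction therefore estimates the mature effect, and she can proceed.

For each cell, she calculates G = ΔI/ΔV, with picoamperes divided by millivolts giving nanosiemens. Within each preparation, she subtracts the knockdown mean from the control mean. She then reports the average of the four differences with its confidence interval, alongside capacitance.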